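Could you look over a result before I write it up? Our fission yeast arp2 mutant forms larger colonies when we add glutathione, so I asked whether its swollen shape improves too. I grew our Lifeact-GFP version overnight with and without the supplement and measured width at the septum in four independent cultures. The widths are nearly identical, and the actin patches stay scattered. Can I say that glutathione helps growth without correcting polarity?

Repeat the measurement in untagged cells before concluding that. Lifeact can partly correct mutant shape, even with patches still scattered, leaving glutathione little to fix. Evidence for this is limited, so test your strain. Stain wild type and mutant with calcofluor, each with and without reporter and supplement. For each replicate, subtract treated from untreated width, then compare this rescue between untagged and tagged cells, with a confidence interval. If Lifeact shifts baseline or response, trust untagged cells. If those show nothing, repeat with a glutathione-degrading enzyme deleted, including untreated double mutants, since breakdown may also hide an effect.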